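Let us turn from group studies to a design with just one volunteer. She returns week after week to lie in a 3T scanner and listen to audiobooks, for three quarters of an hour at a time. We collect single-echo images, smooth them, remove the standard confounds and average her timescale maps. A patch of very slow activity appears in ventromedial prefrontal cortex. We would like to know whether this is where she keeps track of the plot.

Adjust her map for signal quality, and then see whether the remainder appears on a different scanner. Averaging more visits cannot do this for you, because she brings the same sinuses every week. You may expect noise to make a signal forget its past sooner, but in smoothed images, the noise near those air spaces can itself be slow.

So take each voxel's mean, before denoising, and divide by its temporal standard deviation. That is its temporal signal-to-noise ratio, or tSNR. Describe about 100 seconds of its autocorrelation with A(t) = a·exp(−bt) + c. The curve reaches 0.1 at ln[a/(0.1 − c)]/b, provided c is below 0.1. Now plot those times against tSNR. Expect a strong negative relationship, but do look, because laboratories disagree and different preprocessing could weaken or reverse it.

Regress out tSNR within each scanner's data and correlate the leftover maps. If the patch vanishes, you cannot distinguish it from poor signal. If it returns, you have reproducible structure, though you have yet to show that neurons produce it.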